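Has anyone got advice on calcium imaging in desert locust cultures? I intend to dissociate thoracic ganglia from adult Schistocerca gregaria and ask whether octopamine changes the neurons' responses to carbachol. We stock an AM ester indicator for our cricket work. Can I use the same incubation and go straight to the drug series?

Run a pilot first. In cultured migratory locust neurons, thoracic ones included, several common AM dyes give little usable cytosolic signal, which makes responsive cells appear inactive. Cal-520 AM works in that species' fifth instar antennal lobe neurons after at least a week in culture. Neither observation settles what your adult Schistocerca cells will do.

Set up matched dishes with your cricket dye, Cal-520 and no dye. For Cal-520, try a 10-minute wash in L15 plus 10 mM HEPES (pH 7.3), followed by 8 µM dye in that medium for 90 minutes at 30 °C. After a session's worth of time, apply vehicle, 10 µM carbachol and finally 5 µM calcimycin, an ionophore, with calcium in the bath.

Look for diffuse fluorescence and for both responses to clearly beat the vehicle and unloaded controls. If neither dye manages that, review loading, cell health, reagents and optics. Keep yours if it qualifies and finds about as many responders as Cal-520. Otherwise adopt Cal-520 if it qualifies, and finish every octopamine recording with calcimycin.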